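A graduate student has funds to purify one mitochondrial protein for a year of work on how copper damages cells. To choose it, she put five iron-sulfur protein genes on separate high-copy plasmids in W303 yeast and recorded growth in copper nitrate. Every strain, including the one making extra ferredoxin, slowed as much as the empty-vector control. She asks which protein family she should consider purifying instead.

**Should she abandon these candidates?**

Not yet. W303 may have spare mitochondrial capacity that makes extra protein redundant. Ferredoxin protects Hap1-defective BY4741 against copper, but restoring the respiratory regulator Hap1 hides that benefit.

**What should decide her choice?**

She should repeat the comparison in BY4741, with and without restored HAP1, since evidence for this host effect is narrow. In W303, she should test weakened alleles at copper doses that barely inhibit wild type.

**Would an antioxidant mutant work better?**

No. Losing those defenses can erase protection or make extra ferredoxin harmful.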